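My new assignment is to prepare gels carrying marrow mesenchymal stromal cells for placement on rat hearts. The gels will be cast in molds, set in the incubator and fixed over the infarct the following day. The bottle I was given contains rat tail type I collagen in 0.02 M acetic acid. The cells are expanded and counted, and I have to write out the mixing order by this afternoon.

The usual move is to neutralize an acidic gel stock before adding cells, and its flaw is that some materials then assemble too early. With PuraMatrix, NaOH produces clumps and increases cell death. Breaking up the clumps by sonication restores survival, but the material then fails to stay on a beating heart. That peptide is therefore mixed with cells while still acidic.

My bottle, however, holds collagen. Neutralized collagen stays liquid for a while on ice and forms its network when warmed, so adding base does not use up its chance to gel around the cells. It needs that pH adjustment to set properly, and the cells need physiological conditions overnight.

I'll follow the standard order. Working on ice, I'll combine the collagen with one tenth of the final volume of 10× medium, adjust to about pH 7.4 with NaOH, and add the cells last. Then I'll cast the gels, let them set at 37 °C and cover them with medium. Our routine viability stain will do before surgery.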